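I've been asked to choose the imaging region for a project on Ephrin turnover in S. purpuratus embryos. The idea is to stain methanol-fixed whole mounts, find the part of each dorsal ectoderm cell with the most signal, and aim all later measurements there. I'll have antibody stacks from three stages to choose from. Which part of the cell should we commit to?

First I need embryos fixed in cytoskeleton-stabilizing PEM fixative. Twenty minutes in a modified version works, and I'll use an established urchin recipe. Most dorsal Ephrin staining then sits on thin basal threads called cytonemes. Methanol and plain buffered formaldehyde light up the right tissue without showing them, though the evidence is limited, so we could aim at the wrong place.

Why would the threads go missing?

That isn't settled. They might be destroyed, or they might survive with their Ephrin extracted or masked. Either way, I'll pick our region from PEM stacks that include the blastocoel beneath the cells.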